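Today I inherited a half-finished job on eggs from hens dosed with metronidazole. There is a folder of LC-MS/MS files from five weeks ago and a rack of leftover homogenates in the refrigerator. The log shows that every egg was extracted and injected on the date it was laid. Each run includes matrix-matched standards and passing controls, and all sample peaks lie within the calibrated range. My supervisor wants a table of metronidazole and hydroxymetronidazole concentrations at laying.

What I need to establish is how old each egg was when it was measured. Weeks at 4 °C before extraction can leave these residues several times too low, with the hydroxy metabolite suffering more, and weak positives can vanish altogether. Passing controls would not reassure me in that case, because a fresh spike has not shared the egg's history.

Here the laying, extraction and injection dates match. The five weeks went by after the signals were recorded, and whatever has since happened in that rack cannot affect the files. Ordinary processing will answer the question.

So I will inspect the integrations, divide each analyte's peak area by that of its internal standard, and read the concentration from the same day's calibration line, applying the usual sample preparation factor. The values go straight into the table, with a note that analysis took place on the day of laying. No storage allowance or repeat measurement is called for. I will leave the refrigerated leftovers out of it, since they may no longer represent the fresh eggs.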